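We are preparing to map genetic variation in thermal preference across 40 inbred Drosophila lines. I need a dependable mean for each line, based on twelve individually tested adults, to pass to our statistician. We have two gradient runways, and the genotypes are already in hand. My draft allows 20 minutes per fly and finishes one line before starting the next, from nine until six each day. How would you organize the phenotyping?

Give each fly three minutes alone on the gradient, record the temperature once at its resting place, and confine all testing to the same two mid-afternoon hours. An individual has usually made its choice by then, so a 20-minute trial buys almost nothing, and tracking is unnecessary.

The saving protects your map. Preferred temperature climbs during the light period. Under your draft, lines tested late would seem to like warmth, and the analysis would treat that scheduling difference as genetic.

Daily capacity is runways × window ÷ (trial + handling). With one minute of handling, you get 2 × 120 ÷ 4 = 60 flies, so all 480 take eight afternoons. Twenty-minute trials in that window would need 48. Spread every line across days, runways and positions in the order, and recheck the gradient between flies.

The timing has only modest support, from wild-type flies. Pilot 3, 10 and 20 minutes with roughly a dozen flies apiece, and repeat this for any sluggish lines. They may need longer or get trapped at the cold end, mimicking a cool preference.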